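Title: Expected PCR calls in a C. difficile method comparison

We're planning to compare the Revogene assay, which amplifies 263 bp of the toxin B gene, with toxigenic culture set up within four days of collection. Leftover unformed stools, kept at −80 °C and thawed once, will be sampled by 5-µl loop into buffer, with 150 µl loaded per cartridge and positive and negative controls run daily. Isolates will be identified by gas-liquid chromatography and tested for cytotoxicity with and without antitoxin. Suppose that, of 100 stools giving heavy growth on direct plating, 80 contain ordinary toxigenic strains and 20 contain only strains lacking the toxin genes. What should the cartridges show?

The PCR is run on frozen and thawed stool, whereas culture is set up within days, so any target lost in storage would count against the assay. To change a call, however, that loss would have to be nearly complete. Heavy growth suggests roughly a million or more organisms per gram, which puts thousands in a 5-µl loop and probably hundreds or more in the cartridge. DNA is stable at −80 °C, and one thaw will leave a 263-bp target essentially intact. Any cells that rupture release their DNA into the same stool that is sampled. A modest change in recovery could tip a specimen near the detection limit, but is very unlikely to tip these, and freezing cannot create a toxin gene in strains that lack it.

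The cartridges should therefore call all, or very nearly all, of the 80 toxigenic stools positive and the 20 nontoxigenic stools negative. Those 20 have no tcdB to amplify however heavily they grow, and their isolates will also be negative for cytotoxicity, so both groups should agree with toxigenic culture.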